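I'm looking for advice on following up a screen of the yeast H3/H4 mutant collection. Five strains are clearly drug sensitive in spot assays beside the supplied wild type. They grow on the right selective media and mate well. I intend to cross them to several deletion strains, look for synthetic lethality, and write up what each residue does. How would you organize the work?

Hold the crosses until you know these stocks are haploid. Diploidized strains pass both marker and mating tests, then produce triploids whose dead spores resemble synthetic lethality. Compare DNA content with known haploids and diploids by flow cytometry, or dissect a pilot cross to wild type beside a control cross. Death across all genotypes points to a ploidy problem.

Spend most of your effort on reconstruction, because even striking sensitivity may not survive it. Use a clean haploid in which a different marker replaces one H3-H4 locus. Swap in your marked cassette, check that the resident marker is gone, and confirm by PCR across the flanks and sequencing. Then introduce the other locus deletion by crossing. Make a matching wild type, recheck ploidy, freeze promptly, and spot several independent isolates on plain and drug plates. Claim a role for a residue when the phenotype repeats and cosegregates.

A plasmid shuffle gives a quicker preview, but extra copies make a negative result inconclusive. The evidence is too thin to say how often library stocks mislead, so test all five. They may well hold up.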